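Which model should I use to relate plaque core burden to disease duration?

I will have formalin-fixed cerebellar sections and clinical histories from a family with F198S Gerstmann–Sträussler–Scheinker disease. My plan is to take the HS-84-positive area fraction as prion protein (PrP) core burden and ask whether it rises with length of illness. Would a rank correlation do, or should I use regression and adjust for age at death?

HS-84 fluorescence in fixed F198S cerebellum comes from rims around the PrP cores, while the cores themselves remain dark. The same is true of pFTAA. Either model would therefore relate illness duration to rim area. That signal may well be co-deposited amyloid-β (Aβ), and neither age adjustment nor a negative tau stain turns it into core burden.

Build the variable from thioflavin S instead, using 8 µm sections. Verify the cores on an adjoining section with a mid-region PrP antibody (3F4 at 1:500, after 88% formic acid for 15 minutes at room temperature). On another, locate Aβ with NAB228 at 1:200 and use that pattern to help remove rims, which thioflavin S can also light.

For each donor, divide the summed area of confirmed cores by the tissue area examined. Don't use the 3F4-positive fraction as a shortcut, since diffuse deposits make that area about twenty times larger per plaque.

Plot the core fraction against duration, with one point per donor. Start with a rank correlation, adjust for age if you have enough donors, and analyse rims as a separate outcome.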